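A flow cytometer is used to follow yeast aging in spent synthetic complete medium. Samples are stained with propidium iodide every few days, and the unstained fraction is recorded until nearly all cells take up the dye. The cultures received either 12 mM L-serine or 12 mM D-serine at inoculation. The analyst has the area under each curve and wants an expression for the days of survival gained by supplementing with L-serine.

The telling detail is the 12 mM dose with no untreated culture. D-serine is ineffective at 5 mM, but at 10–30 mM it can prolong survival, though less than L-serine.

The unstained fraction approximates the fraction alive, so its area over time estimates mean lifespan. Call the untreated mean U, and let the isomers add l(c) and d(c) at concentration c. The measured areas are then:

L(c) = U + l(c)

D(c) = U + d(c)

Subtraction gives L − D = l − d, the stereospecific advantage. The requested gain is:

l = (L − D) + (D − U)

The two-group comparison thus falls short by exactly d. Can we set d to zero because D-serine fails to replace L-serine nutritionally and leaves pH unchanged at 10 mM? We cannot, because d includes every mechanism, known or unknown.

We must therefore measure U. Repeat with untreated cultures and both isomers across 5–30 mM, estimating each difference and its confidence interval from independent cultures. This also checks the threshold, whose generality is uncertain. For pathway mutants, measure a separate U and repeat at every c, since dependence at one dose need not hold at another.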